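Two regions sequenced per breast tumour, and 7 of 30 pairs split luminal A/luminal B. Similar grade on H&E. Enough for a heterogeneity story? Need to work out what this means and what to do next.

Not yet. My best bet is that most of the seven sit near the luminal A/B boundary. That split is largely a cut through continuous proliferation, so small differences flip the label, and 7 of 30 is unsurprising. Similar grade fits this, though grade is too coarse to settle it.

First, make sure all 60 samples were called with the same centring reference. Then take each sample's luminal B correlation minus its luminal A correlation and plot region one against region two. Discordant pairs huddled near zero are borderline tumours. Pairs far from the diagonal are your candidates, including any whose labels agree. Repeat with the proliferation score.

For those candidates, check tumour content, RNA quality and batch. Normal breast admixture pulls a sample towards luminal A, so be suspicious if the A region is consistently less cellular, and macrodissect if so.

Next, re-extract and resequence both regions from the candidates and a few concordant pairs to measure technical noise, and have Ki67 scored blind on adjacent sections. If money is tight, do Ki67 first.

Differences that exceed replicate noise, survive the purity check and track Ki67 support a heterogeneity story, even in only two or three tumours. Otherwise, you have a useful result about how reliably one sample separates luminal A from B.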